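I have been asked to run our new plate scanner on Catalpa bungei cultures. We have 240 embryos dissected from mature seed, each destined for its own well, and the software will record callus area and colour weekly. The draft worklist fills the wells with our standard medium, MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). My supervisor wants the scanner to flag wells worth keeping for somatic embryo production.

The medium needs changing first, or I will probably be photographing brown callus that dies on transfer. These embryos respond to cytokinin-rich medium, so I'll use MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid in darkness, expecting roughly half to form green callus. The scanner should flag green, compact tissue, although habit favours yellow and friable. Embryogenic tissue arises from it later, after subculture on DKW medium and a return to MS salts, both rich in cytokinin. Evidence across genotypes is thin, so I'll follow flagged wells through to embryos.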